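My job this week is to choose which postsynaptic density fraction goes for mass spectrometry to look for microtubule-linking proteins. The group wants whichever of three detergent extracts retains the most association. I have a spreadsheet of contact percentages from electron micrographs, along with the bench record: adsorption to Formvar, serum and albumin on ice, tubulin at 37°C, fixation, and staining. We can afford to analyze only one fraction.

I cannot pick from these percentages yet. All the blocking happened on ice, and film treated that way can hold microtubules at 37°C without any sample. An extract might lead simply because its larger particles overlap more stuck microtubules, sending us after linkers that are not there. No established correction factor exists, so the assay needs repeating.

The essential change is a second serum block at the assay temperature. After cold blocking and rinsing, I will give each grid 10% goat serum with 1:100 protease inhibitors for 15 minutes at 37°C, rinse, and add tubulin. A buffer-only warm-up would leave any exposed film uncoated.

Support for this fix is mostly descriptive, so sample-free grids come first. Counting microtubules on unblocked, cold-blocked, and twice-blocked film will tell me whether the tubulin assembles and how much sticks. I will extend the warm step until the last is nearly clear.

Only then will I rank the extracts, each against identically blocked latex beads of matching size. If none exceeds its beads, I will advise postponing the submission.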